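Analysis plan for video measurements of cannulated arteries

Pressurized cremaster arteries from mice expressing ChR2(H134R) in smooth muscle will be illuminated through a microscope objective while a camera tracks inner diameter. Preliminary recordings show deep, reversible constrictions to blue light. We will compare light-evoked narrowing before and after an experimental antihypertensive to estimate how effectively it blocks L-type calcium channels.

We will first measure constriction across light intensities with and without 1 µM nifedipine, each relative to its own pre-light diameter. Drug testing will use an intensity below the highest at which 1 − constriction(nifedipine)/constriction(control) is at least 0.95, even if narrowing is modest. Maximizing constriction would conceal block, because strong light apparently supplies calcium through ChR2 itself. It can also alkalinize cells, so settings above 0.1 mW/mm² at the vessel will require confirmed stable intracellular pH. That guide value comes from aorta and needs checking in this preparation.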